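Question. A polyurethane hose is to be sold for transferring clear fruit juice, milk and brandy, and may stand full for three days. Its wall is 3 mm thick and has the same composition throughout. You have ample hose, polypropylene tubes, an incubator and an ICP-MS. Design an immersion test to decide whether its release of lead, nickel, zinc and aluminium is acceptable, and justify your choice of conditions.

Model answer. Immersion wets the outside as well as the bore, but the wall is uniform, so no foreign material is exposed.

The central difficulty is that one verdict must cover several substances in several chemical environments. Testing an extreme case is legitimate only when it is extreme for every substance. Where ingredients are held in different ways, each may escape most readily into a different solvent, and any single solvent will then under-report some of them.

Here the substances are four metals, and the environments are acidic, dairy and alcoholic. Choosing acid because it dissolves metals would probably capture zinc and aluminium, but could miss lead or nickel and wrongly clear the hose for milk and brandy.

It is an empirical fact that 3% acetic acid is not always the worst case for elastomers. Release of lead or nickel can be far greater in 50% ethanol, by over two orders of magnitude for lead in some formulations. Ethanol possibly extracts metal-bearing organic additives.

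Separate replicate pieces should therefore go into each of these two liquids, at 2 mL per cm², counting cut edges. Because contact exceeds a day, incubate for ten days at 40 °C, with blanks for both. Spike the recovered liquids with ruthenium and dilute tenfold with 3.5% nitric acid. Remove ethanol by sonicating at 70 °C for 90 minutes, restore the volume, and measure. The hose passes this test only if, for every element, the greater of the acid and ethanol results meets the limit.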